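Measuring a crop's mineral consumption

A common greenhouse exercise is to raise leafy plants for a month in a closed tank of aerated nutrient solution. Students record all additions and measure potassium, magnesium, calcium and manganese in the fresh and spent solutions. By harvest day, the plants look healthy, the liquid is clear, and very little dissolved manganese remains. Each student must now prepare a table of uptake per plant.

A table that credits the plants with everything removed from the water could overstate manganese uptake twofold or more. Subtraction serves well for most nutrients, but the portion of depleted manganese that never turns up in the crop varies from nothing to more than half. Even a clear, chelated solution at pH 5.8 can show a large deficit while other nutrients add up. Why systems differ remains untested.

Obtain the figure from the harvest itself. Divide whole plants into young leaves, mature leaves, roots and any stems, then dry, weigh and analyze each fraction. Uptake is the sum of dry mass times concentration across fractions. Include the mature leaves, which can be several times richer in manganese than young ones. Measure the roots instead of supposing that they contain the balance, for they may hold very little.

To check your tank, add whole-crop uptake to the amount still dissolved and divide by total input. Most elements should give 90 to 110%.

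Where only water analyses exist, write "at most" beside manganese depletion and deduct no standard percentage.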